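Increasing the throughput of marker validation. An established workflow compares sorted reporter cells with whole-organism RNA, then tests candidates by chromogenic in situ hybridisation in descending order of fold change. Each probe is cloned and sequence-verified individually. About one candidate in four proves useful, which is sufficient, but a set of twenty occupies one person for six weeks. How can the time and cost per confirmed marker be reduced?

Stop cloning the probes. Amplify 600 to 1,000 bp directly from cDNA with a T7 promoter on the reverse primer, check for a single band of the right size, purify, and transcribe with DIG labelling mix. A 10 µl reaction with 100 to 200 ng of template is usually ample. Order primers in plates and sequence only the products that give useful patterns. Synthetic fragments are a good fallback for failed amplifications.

Hybridise the whole set together in mesh baskets or multiwell plates, using one large batch of fixed specimens, a known marker and one sense control. Twenty candidates should take about two weeks, and probes in hybridisation buffer can be reused several times.

One in four is a workable hit rate, but an afternoon of filtering may improve it. Require reasonable abundance and agreement between replicates, and check expression atlases for genes already described or belonging to other tissues. If past failures repeatedly stain one organ, move that organ's other genes down the list, since abundant transcripts from a few co-sorted cells can outrank real markers against a whole-organism reference. In that case, let the ranks of known, tissue-restricted markers guide how deep you search.

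Reserve HCR for showing overlap between the winners and the reporter, since its probes generally cost more per gene. Before switching, run two previously successful genes as PCR-derived probes alongside their cloned versions.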